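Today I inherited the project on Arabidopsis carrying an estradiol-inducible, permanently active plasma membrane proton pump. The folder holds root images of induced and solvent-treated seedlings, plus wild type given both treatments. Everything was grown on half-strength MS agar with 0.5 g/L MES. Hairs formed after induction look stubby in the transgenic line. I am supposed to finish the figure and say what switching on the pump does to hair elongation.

I need to think about where the protons go. They enter agar holding only about 2.5 mM MES, so induction probably lowers the pH around the root. Acidity alone shortens hairs. Neither my solvent control nor my wild type separates that effect from the pump's action on the cell, and more images would only make an ambiguous difference more precise. Even its sign could depend on the buffer.

I will repeat all four groups on the existing medium and on 10 mM MES, using 2.13 g/L of the monohydrate. Both media go to pH 5.7 with KOH, and I will match potassium because the stronger buffer takes more base.

Keeping age and induction time equal, I will measure hairs formed after treatment and average them by seedling. Then I will test whether induced minus uninduced length changes with buffer. If it rises from negative to zero or positive, acidified medium is my likely explanation.

The evidence for reversal comes from a few alleles of one pump, so I must check my construct. Spare seedlings will go on 0.006% bromocresol purple plates at pH 6.5, where yellowing would confirm acid release.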